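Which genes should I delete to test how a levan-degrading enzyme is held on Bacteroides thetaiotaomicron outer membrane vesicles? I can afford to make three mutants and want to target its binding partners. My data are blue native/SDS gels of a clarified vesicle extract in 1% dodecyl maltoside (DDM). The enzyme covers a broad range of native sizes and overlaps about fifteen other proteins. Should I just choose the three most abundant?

Rerun the gel with washed extract before choosing any genes. Broad overlap is weak evidence of binding, because vesicle extracts can smear despite clarification, perhaps owing to their lipid content. Ranking by abundance could spend all three mutants on unrelated proteins.

Add nine volumes of chilled native buffer containing 0.5% DDM to one volume of extract. Spin it down to its initial volume in a 100 kDa regenerated cellulose ultrafilter, trying about 3,000 × g with occasional gentle mixing. A finer filter would build up detergent. You can wash a portion again with 0.1% DDM. Reassay the protein, add Coomassie G-250 to about a quarter of the detergent level, and load promptly.

The benefit has only been judged by eye in a few strains, so include untreated extract at the same protein load. Check that your enzyme has not entered the filtrate or shifted into new subcomplexes.

Then shortlist proteins whose compact spots reproducibly sit directly above or below the enzyme. Those are the candidates worth testing by deletion.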